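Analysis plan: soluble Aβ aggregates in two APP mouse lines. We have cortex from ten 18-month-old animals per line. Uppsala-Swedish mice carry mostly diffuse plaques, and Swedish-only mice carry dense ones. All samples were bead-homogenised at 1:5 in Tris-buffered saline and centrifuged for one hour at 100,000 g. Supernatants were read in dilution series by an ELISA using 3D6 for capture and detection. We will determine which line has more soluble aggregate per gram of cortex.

The signal comes from aggregates that homogenisation releases and centrifugation leaves behind. At 16,000 g, these probably include fragments of diffuse plaques, so a loosely depositing line can rank first despite having few small oligomers. Our samples were spun at 100,000 g, which removes that large material, so the usual comparison is appropriate. We will correct readings in the linear range for dilution, convert them to amounts per gram, and compare lines with each mouse as one observation. We will report the difference, its confidence interval and the spin conditions.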